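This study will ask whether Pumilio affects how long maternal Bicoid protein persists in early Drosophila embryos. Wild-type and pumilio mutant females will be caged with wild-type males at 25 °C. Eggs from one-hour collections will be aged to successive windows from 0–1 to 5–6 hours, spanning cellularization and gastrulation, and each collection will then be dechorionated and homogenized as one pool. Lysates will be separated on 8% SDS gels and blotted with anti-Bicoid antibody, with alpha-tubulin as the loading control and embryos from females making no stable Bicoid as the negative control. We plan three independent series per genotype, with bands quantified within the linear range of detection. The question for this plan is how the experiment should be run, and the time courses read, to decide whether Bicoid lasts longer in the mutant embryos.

A pooled Western reports the average Bicoid content of everything collected, and a timed collection fixes only the time since laying. In developing embryos, bicoid mRNA is destroyed around cellularization and the protein fades during gastrulation. Unfertilized eggs are activated on laying and also translate bicoid, but they do not follow that developmental program and can keep the protein for hours.

This matters because the comparison rests on the late windows, when the wild-type signal is nearly gone. As a rough illustration, if 15% of a pool were undeveloped eggs holding near-peak amounts, they would give a band at about 15% of peak even if every developing embryo had cleared its Bicoid. Using wild-type males does not equalize this, since the mothers differ and pumilio affects oogenesis. Tubulin will not correct it, the negative control tests only antibody specificity, and replicates would reproduce the bias.

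We will therefore inspect eggs after dechorionation and before homogenizing. From the 2–3 hour window onward, we will select embryos by stage and discard undeveloped or arrested eggs, using cellularization and the gastrulation furrows as landmarks, since these precede the mutant's visible abdominal defects. A fixed, DAPI-stained aliquot of every collection will give the fertilized fraction and stage distribution, including for early windows that are hard to sort. Equal numbers of embryos will be loaded.

For each series, we will normalize Bicoid to tubulin and plot it against stage, both directly and relative to that genotype's peak, to distinguish a higher starting level from a later decline.

We will conclude that Bicoid lasts longer if its decline is delayed in stage-matched, developing mutant embryos across all three series, with anterior nuclear immunostaining as confirmation. That could reflect either prolonged translation or slower degradation. A late band seen only in unsorted pools will not count as persistence.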